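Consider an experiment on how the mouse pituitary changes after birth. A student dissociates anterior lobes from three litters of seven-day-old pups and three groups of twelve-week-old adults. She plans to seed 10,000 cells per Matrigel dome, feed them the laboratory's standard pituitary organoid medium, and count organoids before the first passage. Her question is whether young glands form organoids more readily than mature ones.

The standard medium was optimized for adults, and its rich supplementation suppresses neonatal outgrowth. Used alone, it can make very different ages look alike. She should divide every preparation between that medium and a reduced one, containing only RSPO1, EGF, SB202190 (a p38 inhibitor) and cholera toxin at their usual doses in the supplemented serum-free base. The main age comparison belongs in reduced medium, where pups may outyield adults by tens of times. Because support for this recipe is limited, she should verify that it raises neonatal counts while leaving adult counts intact.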